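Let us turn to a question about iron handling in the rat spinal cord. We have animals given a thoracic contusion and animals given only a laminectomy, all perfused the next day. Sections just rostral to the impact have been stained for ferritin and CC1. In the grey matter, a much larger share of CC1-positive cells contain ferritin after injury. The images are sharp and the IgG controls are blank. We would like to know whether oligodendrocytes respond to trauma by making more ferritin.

Before you answer, ask which cells you have counted. In mice, grey matter neurons near a contusion can become CC1-positive by 24 hours, while the antibody still behaves properly in sham grey matter and injured white matter. The evidence is limited and qualitative, and it does not establish that rats do the same, so you will have to look in your own sections.

Why don't our controls help? The shams lack the injury that brings on the neuronal labelling, and blank IgG says nothing about which cells CC1 binds.

Write this down: the observed positive rate equals f × N + (1 − f) × O. Here f is the fraction of CC1-positive cells that are neurons, N is the ferritin-positive rate in those neurons, and O is the rate in true oligodendrocytes. Whenever N exceeds O, raising f raises your result, even if no oligodendrocyte has changed.

So first, separate grey from white matter and match your distances from the epicenter. Second, stain CC1, ferritin and NeuN together, and estimate f from the overlap of CC1 and NeuN within single cells, comparing injured rats with shams. Third, look for large cell bodies with large, pale nuclei. Injured neurons can lose NeuN signal, so a negative cell may still be a neuron.

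Fourth, and this matters most, call a grey matter cell an oligodendrocyte only if it has a nuclear lineage marker such as SOX10 as well as CC1. Recalculate ferritin positivity for each rat, once for confirmed oligodendrocytes and once for neurons. Fifth, see whether the increase survives. It may. White matter gives you a more reliable test of oligodendrocyte expression, although it cannot tell you what the grey matter cells are.

Until then, keep your oligodendrocyte claims to white matter, and say that the grey matter ferritin lies in unidentified cells that may be neurons.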